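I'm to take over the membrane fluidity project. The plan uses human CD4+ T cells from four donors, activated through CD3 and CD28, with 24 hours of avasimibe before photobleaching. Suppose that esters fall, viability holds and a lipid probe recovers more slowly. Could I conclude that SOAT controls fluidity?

Both checks ask only whether the treatment does its intended job without killing anything. A second, harmless action would pass them unnoticed and might still produce the result.

Avasimibe has one in these cells, though the evidence is thin. It suppresses glucosylceramide synthase, raising plasma membrane ceramide and cutting hexosylceramide about as much as the synthase inhibitor D-PDMP. I might therefore blame SOAT for a sphingolipid effect.

As planned, I could report only an avasimibe effect, naming the synthase as an alternative. To go further, I'll measure both lipids and bleach cells treated with eliglustat, which selectively blocks the synthase, or pactimibe, which blocks SOAT and spares it. Matching D-PDMP wouldn't suffice, given its other actions. I'll favour SOAT if pactimibe, at comparable ester depletion, slows recovery without moving sphingolipids, while eliglustat leaves recovery alone.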